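Wash seaweed to sample its surface bacteria

Both swabbing and homogenizing give a larger share of chloroplast reads than washing in frozen Palmaria stenogona, a red alga, and Saccharina japonica, a kelp. Universal 16S primers amplify chloroplast DNA, so you spend reads on the host. Homogenates also carry more PCR inhibitors. Watch for this whenever you profile bacteria on photosynthetic tissue with primers that amplify chloroplasts.

Swabbing seems gentle, but it damages host cells. Washing likely lowers chloroplast reads by sparing those cells, although the spin that clears debris from the wash could be responsible instead.

For these seaweeds, use a wash. Shake 1.5–5 g of tissue in phosphate-buffered saline with 1% BFR Peroxyvir, a detergent and enzyme biofilm remover, for two hours at 25 °C and 180 rpm. Clear debris at 300 × g for 15 minutes. Spin the supernatant at 10,000 × g for 10 minutes at 4 °C, and extract the pellet. The remover more than doubles average DNA yield over plain buffer, and 0.1% recovers nearly as much.

Start with the GeneJET Genomic kit for extraction. Overall, it and QIAamp Fast DNA Stool give fewer chloroplast reads and more reproducible profiles than PowerSoil or PowerFecal. Sequence a reagent blank, because yields are low and GeneJET reagents contribute reads.

For kelp, try QIAamp first, and do not judge it by yield. It recovers barely measurable DNA, yet gives normal read counts and the most reproducible profiles, while most higher-yielding kits sequence poorly. A likely explanation is that it removes inhibitors such as alginate.

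Washing yields less total DNA than swabbing or homogenizing, and gives different proportions of some bacterial groups. Nor does it guarantee clean extracts: many still need dilution to amplify, and chloroplasts take up to 40% of reads from the red alga. In the green alga Ulva lactuca, it gives no clear chloroplast advantage over homogenizing. For fresh tissue, other species or other detergents, do not assume either that these choices carry over or that swabbing is safe.

In those cases, sequence triplicate pieces prepared by your usual method and by washing, using one kit. Test PCR beforehand on undiluted, tenfold and hundredfold diluted extracts, and if only dilutions amplify, try QIAamp or see whether an extra cleanup helps. Switch to washing if it lowers the chloroplast share while keeping enough bacterial reads.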